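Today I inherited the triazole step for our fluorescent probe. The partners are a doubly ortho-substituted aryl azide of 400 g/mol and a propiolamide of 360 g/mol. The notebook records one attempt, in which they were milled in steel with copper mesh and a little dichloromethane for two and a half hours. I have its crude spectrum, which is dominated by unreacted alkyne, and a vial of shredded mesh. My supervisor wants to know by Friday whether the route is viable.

I can't condemn the route on that attempt, because it was brief and had no reductant. My instinct says that copper metal needs oxidizing, so sodium ascorbate should be useless. Yet for hindered partners, ascorbate together with 6–8 h of milling can lift the yield severalfold. Perhaps it draws Cu(I) out of the surface oxide and holds it in that state. Nobody has proved that, and the substrate evidence is slim, so I need my own paired runs with and without it.

Before anything goes in the mill, I'll check how the azide responds to heat and impact. I'll also make sure no sodium azide remains, since it forms explosive compounds with copper or dichloromethane.

I'll wash the mesh in 1 M HCl, water and acetone, dry it, and snip it into 5 mm squares. At 0.025 mmol, each 1.5 mL steel jar takes five 3 mm balls, 9.0 mg of alkyne and 15 mg of azide (1.5 equiv). Eight times the alkyne's mass means 72 mg of mesh. One equivalent of ascorbate adds 5.0 mg to the test jar, making 101 mg of solids. At 0.23 µL per milligram, that calls for 23 µL of dichloromethane.

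I need the mill for a whole day at 30 Hz. I'll take NMR conversions against an internal standard after 3, 6 and 8 h, and carry on if they are still rising. I'll also see whether the wires look etched, which would hint at activation. Then I'll rinse everything out with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.

If my supervisor asks about copper salts, they must get the same milling time for a fair comparison. I won't promise a big batch yet, because that would need gradual increases in a larger, shielded jar, with the time course repeated.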